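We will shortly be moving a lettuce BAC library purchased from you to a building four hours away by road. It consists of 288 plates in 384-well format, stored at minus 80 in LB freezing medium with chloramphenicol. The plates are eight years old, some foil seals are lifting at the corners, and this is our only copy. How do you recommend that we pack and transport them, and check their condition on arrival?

We recommend moving the plates frozen on dry ice, in one direct trip. As this is your only copy, ideally replicate it first into fresh freezing medium with chloramphenicol (usually 12.5 µg/ml) and move the two sets separately.

Working on dry ice, press down lifting corners and secure the lids. Adhesive bonds poorly to frosted plates, so replace badly lifted seals with foil rated for minus 80 after wiping the rim dry. Band the plates in numbered stacks and seal them in bags to exclude frost and carbon dioxide.

Pack them level in prechilled insulated boxes, with dry ice below, around and above, allowing roughly 10 kg per 50 plates. Pad any gaps, since cold plates crack easily, and include a suitable temperature logger. Leave the boxes vented and carry them in a ventilated space separate from the driver. Have the destination freezer cold a day beforehand.

On arrival, check the loggers, remaining dry ice and seals. Scrape a few frozen wells from the top, middle and bottom plates of each box onto LB chloramphenicol agar and incubate overnight at 37°C. Sampling the same wells before departure distinguishes age from transport damage.

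If any plate has thawed, replicate it before refreezing. If growth is weak, copy the affected plates promptly, allowing up to 48 hours for recovery.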